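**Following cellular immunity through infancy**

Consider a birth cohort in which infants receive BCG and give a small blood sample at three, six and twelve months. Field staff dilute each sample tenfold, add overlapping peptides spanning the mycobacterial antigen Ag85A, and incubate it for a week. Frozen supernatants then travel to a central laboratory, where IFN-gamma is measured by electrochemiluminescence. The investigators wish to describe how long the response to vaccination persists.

This design should use recombinant Ag85A in place of the peptides. A week-long response requires sustained stimulation, and short peptides are probably degraded too quickly in whole blood to provide it. Low readings could then be mistaken for weak or short-lived immunity, however sensitive the detector. Peptides are better reserved for overnight assays or isolated mononuclear cells.

The protein is used at 5 µg/mL in blood diluted 1:10 in RPMI with glutamine, for seven days at 37°C in 5% CO₂. Endotoxin exposure, calculated as EU/mg × µg/mL ÷ 1,000, should stay below about 0.1 EU/mL. Each run needs medium, mitogen, a known protein antigen and a similarly produced irrelevant protein. Background is subtracted for every sample, and the format stays constant across ages.

This guidance rests on preliminary evidence, and not all laboratories see the effect. Investigators should verify it beforehand with a known antigen in both formats and at both durations, using sensitized and unexposed donors. A peptide response that is present overnight but missing at seven days implicates the format.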